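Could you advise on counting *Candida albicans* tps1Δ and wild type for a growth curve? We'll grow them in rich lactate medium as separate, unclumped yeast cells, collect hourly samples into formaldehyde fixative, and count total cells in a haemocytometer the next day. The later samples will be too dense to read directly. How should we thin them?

Clumping is the usual worry with chamber counts, but your cells grow separately. That leaves the change of liquid, and preparation can upset living material: just cutting corners into chick retina tends to set off a wave that suppresses its light responses. Live tps1Δ cells lose viability in phosphate-buffered saline (PBS), apparently from hypoosmotic shock, which can bias colony counts even after normalization.

That problem needs cells that are alive when diluted. Yours will already be fixed, and you will count them by sight, so there is no viability to lose.

Use ordinary PBS for both strains. Mix each sample well, add 100 µl to 900 µl, and repeat if the grid is still crowded. Count a few hundred cells and multiply by the chamber and dilution factors, including the fixative volume.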